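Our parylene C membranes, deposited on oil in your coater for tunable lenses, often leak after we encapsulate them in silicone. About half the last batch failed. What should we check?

First check whether they leak before encapsulation. My best bet is tearing at the rim, where thin parylene passes from oil to solid and takes the strain of handling and oil expansion during a hot cure.

Inspect failures under a microscope, and put a few unencapsulated lenses through your cure cycle. Rim cracks after heating call for room temperature curing. Lifted edges suggest oil on the anchoring surface, so clean it, apply A-174 silane before filling, and fill less. Weeping across the membrane before heating suggests thin or porous film, so measure a witness slide and deposit more.

If those lenses survive, suspect pouring or vacuum. Degas the oil before coating and the silicone separately, then pour beside the lens. Failing that, add a second parylene coat, accepting a stiffer membrane.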